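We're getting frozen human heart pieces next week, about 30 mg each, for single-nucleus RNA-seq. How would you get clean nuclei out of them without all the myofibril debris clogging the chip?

I'd use gentle Dounce homogenization, serial straining and then sorting, which removes myofibril fragments most reliably. Practice on spare heart tissue first.

Keep everything ice cold. Mince the piece while barely thawed in 2 mL of 250 mM sucrose, 25 mM KCl, 5 mM MgCl2, 10 mM Tris pH 8, 1 mM DTT, 0.1% Triton X-100, protease inhibitors and 0.4 U/µL RNase inhibitor. Give it about ten loose and ten tight strokes, keeping lysis to five to ten minutes. Check under the microscope, since overworking makes finer debris and damages nuclei.

Strain through 100 and then 40 µm, rinsing each filter, and spin at 500 g for five minutes in a swinging bucket. Resuspend in PBS with 1% BSA and 0.2 U/µL RNase inhibitor. Stain with DAPI or 7-AAD and sort through a 100 µm nozzle into a BSA-coated tube. Include the higher DNA peaks, because many human cardiomyocyte nuclei are polyploid.

Without a sorter, mix the suspension to 25% iodixanol, layer it over 29%, and spin at about 10,000 g for 20 minutes, then wash the pellet. Expect some losses, and skip extra washes with pieces this small.

Count with a fluorescent stain, since debris fools trypan blue. Aim for about 1,000 smooth, single nuclei per µL, pass them through a 40 µm tip strainer, and load promptly.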